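A bacterial culture's glow can report on a sensor enzyme inside its cells. Even a badly weakened enzyme may control the light normally, because a little activity gives the whole response. In general, a readout at its limit conceals differences, and repeating the measurement cannot recover them.

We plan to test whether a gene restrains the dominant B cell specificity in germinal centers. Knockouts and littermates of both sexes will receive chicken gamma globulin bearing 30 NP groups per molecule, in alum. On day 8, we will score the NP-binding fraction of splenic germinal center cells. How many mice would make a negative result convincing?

Match the parts before calculating.

| Bacterial assay | Immunization |
|---|---|
| Weakened enzyme | Weakened restraint on dominance |
| Activity to spare | Hapten avidity to spare |
| Full reporter response | Possibly maximal NP dominance |

Densely haptenated ovalbumin leaves NP dominance almost no room to grow. If this carrier behaves similarly, a large cohort would only lend confidence to a false negative.

Spend the first mice on a wild-type pilot, staining for both NP and carrier binders. Reduce hapten density until both are clearly measurable, and select one conjugate favoring each. Ovalbumin's values of about three and nine NP per molecule may not transfer. Then use the variation in the ratio of the two populations to set group sizes for both conjugates, and test whether knockouts exaggerate the normal winner's lead with each.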